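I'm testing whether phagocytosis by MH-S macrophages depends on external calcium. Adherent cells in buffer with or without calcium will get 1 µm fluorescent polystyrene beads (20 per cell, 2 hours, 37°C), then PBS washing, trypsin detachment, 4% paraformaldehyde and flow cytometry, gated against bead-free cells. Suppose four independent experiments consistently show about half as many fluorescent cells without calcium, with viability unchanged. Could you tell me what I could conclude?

The cytometer responds to bead fluorescence travelling with a cell, whether the bead is inside or outside. One bright bead is enough to make a cell positive, so the measurement is the fraction of recovered cells carrying at least one.

Surface beads could therefore mimic ingestion. If engulfment were entirely independent of calcium, the same result could arise only if calcium added a large population of cells carrying nothing but external beads. These would have to make up about half of all positives in the calcium condition. That is unlikely here: macrophages engulf bound 1 µm particles within minutes, they have two hours at 37°C, and washing followed by trypsin removes much of what remains attached through surface proteins. Some beads will persist, but those on cells that also ingested one do not change the count. A similar surface background in both conditions would make the true proportional reduction larger than the measured one.

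Calcium-free buffer can also loosen adhesion, so washing might discard some cells. To halve the positive fraction, that loss would have to be substantial and strongly selective for bead-containing cells. There is little reason to expect such selectivity, and similar cell recovery would dismiss it. Unchanged viability already argues against simple toxicity.

The result would support the conclusion that bead phagocytosis by MH-S cells is partly dependent on external calcium, with about half as many cells taking up beads in its absence. It would not distinguish a requirement at bead capture from one at engulfment, or demonstrate calcium influx. A cytochalasin D control in each buffer would measure the residual surface contribution, and would be expected to refine the size of the effect rather than overturn it.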